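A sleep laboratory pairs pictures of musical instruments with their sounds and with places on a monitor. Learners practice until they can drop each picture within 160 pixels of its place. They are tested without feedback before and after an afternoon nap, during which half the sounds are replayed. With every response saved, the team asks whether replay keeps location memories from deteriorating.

**1. Most people would first compare how much target error grew across the nap. What does that miss?**

It misses much of any sideways movement. Suppose a flute starts 60 pixels above its target and slides 25 pixels left. Its error becomes 65, so a 25-pixel change counts as 5.

**2. Which measurement captures that movement, and why does it suit replay?**

Use drift, the straight-line distance from the pre-nap response to the post-nap response: sqrt((x2 − x1)² + (y2 − y1)²). Forgiving practice leaves learners holding personal, slightly inaccurate locations, and those are probably what the sounds revive. Once likely pre-nap guesses are removed and the sets are matched on pre-nap error, subtract each learner's mean replayed drift from their mean unreplayed drift. A group difference reliably above zero indicates stabilization.

**3. Does target error still matter?**

Yes, it measures correctness and should always be reported, especially as drift is not yet proven more sensitive. It also becomes the safer outcome unless most learners' final responses lie closer, on average, to their earlier responses than to the targets. Decide that with conditions pooled, before examining replay.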